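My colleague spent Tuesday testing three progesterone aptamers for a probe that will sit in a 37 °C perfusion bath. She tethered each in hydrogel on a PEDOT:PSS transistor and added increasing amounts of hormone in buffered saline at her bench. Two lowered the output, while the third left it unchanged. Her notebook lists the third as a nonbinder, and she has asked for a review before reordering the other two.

**Review:** The flat trace does not justify that label. Progesterone is neutral, so an aptamer already folded for binding can capture it without moving the output. Warming may change that starting fold, revealing a response or erasing or reversing an existing one. Before ordering, she should titrate all three at controlled temperatures from 18 to 37 °C, in triplicate with a nonbinding control. She should then choose a reproducible responder at 37 °C, whichever way it moves, and calibrate it at that temperature in the perfusion fluid.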